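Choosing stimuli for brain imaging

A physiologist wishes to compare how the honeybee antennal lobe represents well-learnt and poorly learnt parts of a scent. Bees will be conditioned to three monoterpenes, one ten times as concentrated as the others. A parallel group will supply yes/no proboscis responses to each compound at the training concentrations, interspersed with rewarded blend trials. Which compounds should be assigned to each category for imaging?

The imaging comparison is only as sound as its behavioural labels, and this plan risks labelling everything well learnt. With limonene, myrcene and β-pinene in hexane, a compound trained at 1:10 gains an advantage over partners at 1:100. Only that compound rivals the blend when testing starts at 1:1000. Later, at the training dilutions, all three do.

If intense odours elicit extension despite weak learning, the informative test must be dilute. If rewards between tests allow minor components to catch up, it must be early. Presenting every compound at a shared weak dilution first meets both conditions.

Use 1:1000 for that trio, having established in other bees that each compound can be learnt and told apart there. For different monoterpenes, first compare weak and training-strength tests in two equally rewarded groups of about 30. Among consistent blend responders, compare each compound with the blend by McNemar's test at 0.05/3. Assign the imaging categories from the opening dilute round, and only where the compounds also differ among themselves.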